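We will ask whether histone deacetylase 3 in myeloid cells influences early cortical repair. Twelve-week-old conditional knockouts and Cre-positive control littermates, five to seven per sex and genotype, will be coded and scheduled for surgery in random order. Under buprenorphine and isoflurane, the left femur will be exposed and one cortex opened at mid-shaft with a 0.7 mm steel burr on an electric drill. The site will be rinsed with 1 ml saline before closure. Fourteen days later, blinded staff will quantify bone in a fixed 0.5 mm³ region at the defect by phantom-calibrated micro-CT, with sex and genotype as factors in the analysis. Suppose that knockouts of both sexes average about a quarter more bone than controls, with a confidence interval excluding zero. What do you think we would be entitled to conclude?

You could conclude that myeloid deletion of histone deacetylase 3 increases bone at the defect by about a quarter at day 14, in both sexes, supporting a role for the enzyme in restraining early bone accumulation.

Holes will vary somewhat, but to mimic this result they would have to differ systematically by genotype. A single burr size, coded animals and random surgical order make that unlikely. The remaining variation adds scatter, which your confidence interval already reflects. Cre-positive littermates control for Cre and background, and blinded measurement of a fixed volume limits observer bias.

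Whether the gain reflects more formation or less resorption, and whether it strengthens the bone, are separate questions.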